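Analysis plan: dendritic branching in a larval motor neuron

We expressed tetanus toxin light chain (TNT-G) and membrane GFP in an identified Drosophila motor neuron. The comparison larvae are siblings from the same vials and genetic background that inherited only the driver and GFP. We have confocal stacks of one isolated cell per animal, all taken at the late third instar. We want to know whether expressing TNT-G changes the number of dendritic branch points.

The analysis will be a direct comparison of the two genotypes.

A two-group design can mislead when the comparison animals express the inactivated toxin, IMPTNT-V. That construct may retain some activity and can slightly alter branching, so a subtle effect could shrink when measured against it. Our comparison larvae carry only the driver and GFP. They make no form of the toxin and already provide the baseline we need.

We will code the filenames, confirm that fine branches are equally visible in both groups, and count dendritic branch points blind to genotype. Each larva will contribute one value. Terminal branches will be excluded because they can change in the opposite direction.

We will report the TNT-G mean minus the sibling mean, with a Welch 95% confidence interval and no baseline adjustment. If the interval includes zero, we will state how large a change it still allows. The conclusion will concern the total effect of expressing TNT-G, since this experiment does not ask which mechanism produces it.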